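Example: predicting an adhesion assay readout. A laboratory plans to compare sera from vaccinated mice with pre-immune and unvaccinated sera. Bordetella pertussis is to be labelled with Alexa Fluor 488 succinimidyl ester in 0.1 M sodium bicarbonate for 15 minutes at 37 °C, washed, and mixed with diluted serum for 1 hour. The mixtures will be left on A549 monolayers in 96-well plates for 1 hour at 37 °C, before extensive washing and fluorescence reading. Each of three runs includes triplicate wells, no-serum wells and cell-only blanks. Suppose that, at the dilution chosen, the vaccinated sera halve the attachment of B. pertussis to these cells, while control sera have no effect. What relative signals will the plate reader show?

Following the dye, I see it either attach to bacterial surface amines or hydrolyse and leave in the washes. Attachment modifies lysines and adds negative charge, so it could alter adhesins. To change the answer, though, it would have to largely disable the binding route or epitopes that the antibodies target. Brief labelling normally modifies only a minority of lysines, and every serum meets the same labelled preparation, so a modest change in stickiness should divide out.

Next the bacteria meet serum. Antibodies against pertussis antigens should not appreciably quench the dye, and the whole mixture goes onto the cells, so no fraction is selectively discarded. Washing then removes unattached bacteria. Any that have been internalised still fluoresce, but they had to attach first and should be few after an hour. What remains is signal proportional to attachment, plus cell and plate background, which the blanks remove.

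After subtracting the cell-only blanks and setting no-serum wells to 100%, I expect about 100% for both pre-immune and unvaccinated sera and about 50% for vaccinated sera. Raw readings will show somewhat less than a halving because they include background.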